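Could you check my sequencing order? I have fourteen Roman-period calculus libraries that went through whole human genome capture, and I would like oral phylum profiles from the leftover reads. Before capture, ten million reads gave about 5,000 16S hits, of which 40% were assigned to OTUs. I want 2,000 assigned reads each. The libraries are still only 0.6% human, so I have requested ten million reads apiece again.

Request about twenty million, after checking that duplication leaves room for deeper sequencing. Capture can halve OTU assignment even with human content below 1%, a steady 16S share, and longer human fragments. Multiply captured 16S hits by the shotgun assignment rate and then by 0.5. Your current order gives 5,000 × 0.4 × 0.5, or 1,000 assigned reads. That factor is provisional, so measure it on several libraries processed identically before and after capture. Compare them at equal assigned depth, where phylum proportions should remain similar.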